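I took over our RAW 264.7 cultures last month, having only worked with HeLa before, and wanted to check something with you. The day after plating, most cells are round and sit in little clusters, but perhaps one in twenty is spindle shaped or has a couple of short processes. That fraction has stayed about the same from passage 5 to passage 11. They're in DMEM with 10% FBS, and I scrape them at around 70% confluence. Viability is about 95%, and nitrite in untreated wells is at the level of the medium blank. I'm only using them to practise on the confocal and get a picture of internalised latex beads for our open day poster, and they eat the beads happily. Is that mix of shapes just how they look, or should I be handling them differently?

That's just how RAW 264.7 cells look. Mostly round cells in small clusters, with a few spindle-shaped ones or short processes, is a healthy culture, even if it seems odd after HeLa. The stable fraction, good viability and blank-level nitrite all agree, so keep scraping at 70% as you are. Activated cultures look quite different, with many large, flattened, vacuolated cells.

For the poster, plate on number 1.5 coverslips or glass-bottomed dishes the day before, sparsely enough to find single cells. Phalloidin and DAPI, in colours distinct from the beads, make a good picture, and a short z-stack will show which beads are inside. Look out for those few spread cells, because they often photograph best.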